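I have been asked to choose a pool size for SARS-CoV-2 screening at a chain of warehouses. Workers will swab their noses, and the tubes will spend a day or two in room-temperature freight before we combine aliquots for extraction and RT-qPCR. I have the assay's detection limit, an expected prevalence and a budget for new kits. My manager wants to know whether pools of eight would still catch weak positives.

Eightfold pooling costs me about three cycles, assuming the RNA survives freight. Adding proteinase K here would give nasal RNases a two-day head start, so I'll send it out in the tubes, at 0.4 mg in 1 mL of nuclease-free water. It stays active that dilute, allowing two-week batches. I can then heat everything sealed, for 30 minutes at 37°C and 30 at 75°C, before pooling. The evidence is slim, so I'll verify inactivation and test shipped, pooled weak positives against paired fresh swabs before approving eight.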